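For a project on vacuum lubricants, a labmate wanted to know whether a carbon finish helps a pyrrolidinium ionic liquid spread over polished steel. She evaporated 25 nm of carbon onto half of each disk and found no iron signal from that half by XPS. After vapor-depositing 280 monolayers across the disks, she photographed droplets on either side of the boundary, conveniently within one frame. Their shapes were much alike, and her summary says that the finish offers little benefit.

Similar droplets can come from two surfaces that wet alike, or from a liquid that has removed the difference between them. Ionic liquids can lift or displace thin evaporated carbon, and XPS done before dosing cannot distinguish these explanations. More disks would only repeat the ambiguity.

With imidazolium salts on 20 nm of carbon over indium tin oxide, expect openings by roughly 100–200 monolayers. That guidance is mainly qualitative and may not transfer to her liquid or to steel. She needs her own limit, which I would find as follows.

1. Prepare fully coated disks and separate bare ones, keeping one of each undosed. Give the others 25, 50, 100, 150, or 200 monolayers. One monolayer is h = [M/(N_A ρ)]^(1/3) thick, where M is molar mass, N_A is Avogadro's constant, and ρ is density.

2. Inspect the coating after dosing, including on the original disks. This matters most. Use SEM at 20,000–100,000× to search gaps and pinholes for the steel's texture, shrunken carbon, and small droplets among far larger ones.

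3. Check doubtful patches by AFM for steps near 25 nm. Returning iron peaks would corroborate damage, but their absence settles nothing because liquid can screen them.

4. Discard damaged areas and the boundary she photographed. Liquid can creep under a coating edge, and droplets on the adjacent bare surface can be enlarged.

5. Compare coated and bare disks at an equal dose below the onset of damage, trying 50–100 monolayers if the images allow. If every disk is damaged, report apparent angles on an altered surface and go lower before calculating adhesion.

6. Read the series as a whole and compare roughness. A film that later gives way to droplets may leave a wetting layer beneath them, so beading need not mean weak attraction.

Until then, her verdict on the finish should wait.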